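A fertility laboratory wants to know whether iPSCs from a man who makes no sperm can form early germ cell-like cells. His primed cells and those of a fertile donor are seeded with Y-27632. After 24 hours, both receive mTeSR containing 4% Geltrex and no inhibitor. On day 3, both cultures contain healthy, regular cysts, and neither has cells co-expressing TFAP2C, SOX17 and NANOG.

**1. Does this show a defect in the patient's cells?**

No. Even competent cells form epiblast-like or amniotic cysts without germ cell-like cells when matrix arrives a day after seeding. The negative donor culture points to the schedule, and altering density will not repair it.

**2. How should the assay be repeated?**

Bring the overlay forward to about 2 hours, so that germ cell-like cells arise beside the amnion-like cells that induce them. On surfaces coated with 1% Geltrex, seed 30,000 cells/cm² in mTeSR with 10 µM Y-27632. Two hours on, substitute mTeSR mixed cold with 4% Geltrex, retaining the 10 µM Y-27632. Withdraw the inhibitor at hour 24 and give new overlay each day.

**3. When is the comparison meaningful?**

The donor must first yield triple-positive cells, typically a few percent of all cells on day 3. Because no exact optimum is established, test both lines with overlays at 2, 12 and 24 hours. Even a normal patient yield shows only early specification and does not demonstrate an ability to make sperm.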